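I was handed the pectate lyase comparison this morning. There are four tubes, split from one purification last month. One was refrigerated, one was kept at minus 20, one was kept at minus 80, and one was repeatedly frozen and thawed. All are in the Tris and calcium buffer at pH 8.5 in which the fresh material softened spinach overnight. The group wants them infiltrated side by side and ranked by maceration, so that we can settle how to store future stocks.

A maceration score reflects both the enzyme and the pH of the liquid that carries it into the leaf. That would worry me if these were different lyases, since an acid-loving one could look dead in a buffer that flatters an alkaline one. I would then measure each pH profile and dialyze each protein into its own best buffer before ranking anything.

But my four tubes came from one purification. They hold the same protein, so there are no competing optima for the buffer to choose among, and I already know that it works in this Tris. Activity lost during storage is exactly what I am being asked to find. I will use the common buffer as requested.

I will spin the samples and dilute them identically, to 0.4 mg/mL based on the original stock. Each leaf also gets buffer alone and inactivated enzyme. I will look after five hours and then every day for up to seven, noting soft tissue separately from dry, dead tissue. If all four patches collapse at once, I will dilute further and repeat.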